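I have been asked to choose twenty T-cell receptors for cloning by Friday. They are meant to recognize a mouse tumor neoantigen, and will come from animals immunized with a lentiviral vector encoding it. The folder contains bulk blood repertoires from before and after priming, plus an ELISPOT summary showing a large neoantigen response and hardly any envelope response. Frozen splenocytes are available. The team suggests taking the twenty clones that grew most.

That ranking assumes growth means neoantigen recognition. But the vector preparation alone could narrow blood repertoires about as much as the vaccine, so I might clone receptors against particle proteins or producer-cell debris. A single-cytokine assay on envelope peptides would never warn me.

I need repertoires from mice given empty vector, made and administered identically and bled on the same days. After equalizing depth, I will turn clonotype frequencies into D = exp(−Σ p ln p) and compare each animal's log10(D_after/D_before) across groups. Only an additional fall points to the insert, though equal falls would not mean there is nothing to clone.

For the shortlist, I will favor clones above 1% carrying V/J segments repeatedly enriched in vaccinees over controls. I should not demand identical sequences across mice, because their responses are largely individual.

Support for those filters is slim, so I will check them by sequencing multimer-sorted splenocytes, with paired chains for cloning. In fact, sorting is my quickest route, since verified specificity largely removes the ambiguity. Anything I send before then gets labeled "expanded after immunization, specificity unknown."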